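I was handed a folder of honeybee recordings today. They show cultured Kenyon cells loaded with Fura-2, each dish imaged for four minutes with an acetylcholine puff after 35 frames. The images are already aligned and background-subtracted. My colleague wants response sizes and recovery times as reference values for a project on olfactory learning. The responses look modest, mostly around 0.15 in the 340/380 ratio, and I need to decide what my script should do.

Before measuring anything, I must fit D(t) = a·exp(−bt) to each dish's cell-averaged ratio from before the puff and carry that curve through the recording. I cannot count on division to cancel fading, since one wavelength may dim faster than the other. Even 0.0003 ratio units per second would amount to about half a response over four minutes.

I don't know the direction or size in bee cells on this rig, so b gets either sign. Including the tail would make the fit look steadier, but calcium may not have settled by then, and I would be removing part of the recovery I was asked to measure.

Next I'll scale every trace by D(0)/D(t), then subtract its resting mean after trimming values beyond two standard deviations. From the peak A at tp, I'll fit A·exp[−(t − tp)/τ] and plot the residuals.

I'll check that silent cells stay level and see whether nudging b within its error changes A or τ. Dishes with spontaneous activity before the puff get flagged as unreliable.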